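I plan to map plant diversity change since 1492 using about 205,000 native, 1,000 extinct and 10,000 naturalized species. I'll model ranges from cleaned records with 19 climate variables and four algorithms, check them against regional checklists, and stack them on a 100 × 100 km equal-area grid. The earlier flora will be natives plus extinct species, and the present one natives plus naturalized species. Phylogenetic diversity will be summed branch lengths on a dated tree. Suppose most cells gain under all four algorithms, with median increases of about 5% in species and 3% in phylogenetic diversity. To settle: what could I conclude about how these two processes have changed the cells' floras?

I could conclude that, in most cells, naturalization has added more species and branch length than recorded global extinction has removed, with median net gains of about 5% and 3%.

Naturalized species outnumber extinct ones tenfold and are often widespread, whereas extinct plants were mostly narrow endemics. Poorly modelled extinct ranges could therefore matter on particular islands, but would hardly reverse the majority of cells. The smaller phylogenetic gain is expected because newcomers share branches with residents.

Surviving natives have identical ranges in both floras, which isolates the two processes I am asking about. The figures describe their net contribution, and local losses of surviving natives lie outside that estimate.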